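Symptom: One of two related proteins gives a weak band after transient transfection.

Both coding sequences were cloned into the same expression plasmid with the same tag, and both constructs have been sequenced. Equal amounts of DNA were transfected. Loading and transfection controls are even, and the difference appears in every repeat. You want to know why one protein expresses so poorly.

Possible cause: The plasmid may be limiting one insert far more than the other. This can explain nearly the whole gap, and repeats and routine controls cannot expose it.

Action: Before investigating degradation or translation, move both inserts into a vector with a different 5′ untranslated region. Keep their tags and Kozak sequences unchanged. Transfect all four constructs in parallel, using at least two DNA preparations of each. Confirm with lysate dilutions that all bands are quantifiable, and normalize to loading. For each vector, calculate R = weak protein signal / strong protein signal, and compare R across independent experiments.

Interpretation: A shift in R means that relative expression depends on the vector. If R nears one, neither protein should be called an inherently poor expresser. A persistent gap makes an intrinsic cause more plausible and justifies mRNA and turnover assays.

Limits: Evidence on how often this happens is thin, so test your own pair. If you cannot, name the vector and cells, and state that the difference may depend on the construct.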